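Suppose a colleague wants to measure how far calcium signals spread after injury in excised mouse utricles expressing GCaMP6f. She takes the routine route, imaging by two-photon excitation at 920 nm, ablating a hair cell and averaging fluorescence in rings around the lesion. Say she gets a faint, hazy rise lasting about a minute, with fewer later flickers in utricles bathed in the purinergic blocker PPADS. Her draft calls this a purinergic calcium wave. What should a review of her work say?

A ring average collects all the light reaching the detector from that area, whether or not the indicator emitted it. In excised mouse cochlea, tissue with no indicator can brighten spontaneously and after ablation. The damage response lasts about a minute, like averaged GCaMP responses. PPADS reduces the activity too, although that isn't established for the immediate response or specifically for adults. Neither her timing nor her drug result therefore identifies calcium.

The source of this light is uncertain, and evidence from wholly indicator-free animals is thin. In the utricle it is a risk, which she can check as follows.

1. Prepare utricles from about three age-matched animals with no indicator. Ablate several sites in each, keeping the wavelength, power, gain, depth and lesion settings unchanged.

2. Run the same ring analysis and compare the raw change, ΔF = F − F₀, with that in GCaMP tissue, where F₀ is the pre-lesion baseline. Dividing by the control's very dim baseline would distort this comparison, which is the one that matters most.

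3. If control brightening is negligible, keep the usual analysis. If it is appreciable, include indicator-free tissue in every condition, including PPADS.

4. In that case, also confirm expression by GFP immunostaining, and outline expressing cells and diffuse patches separately on standard-deviation projections. Analyse only verified cells for calcium, remembering that their outlines may still contain intrinsic light.

5. Test the drug within each utricle, since pooling animals can hide an effect. Ablate once without drug, then at a fresh site in 100 µM PPADS, the concentration used in cochlea, and run drug-free pairs too. This tests drug sensitivity without identifying the light's source.

She should hold the calcium claim until the control is done. If that tissue brightens appreciably, she should report spread only as far as verified cells clearly exceed it.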